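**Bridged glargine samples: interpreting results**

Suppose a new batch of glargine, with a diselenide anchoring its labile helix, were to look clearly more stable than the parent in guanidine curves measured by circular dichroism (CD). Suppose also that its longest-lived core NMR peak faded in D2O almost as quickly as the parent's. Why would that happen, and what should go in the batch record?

This modification does behave that way: two-state fitting predicts approximately fivefold slowing, while actual slowing is below 1.5-fold. The cause is unresolved. Possibilities include separate helix unfolding inflating the fit, partial openings dominating exchange, and unequal conditions.

1. Repeat both measurements on both proteins with identical buffer, pH and temperature, because these affect stability.
2. Minimize dimers, because association alters protection.
3. Compute RT ln(k_parent/k_bridged) from that peak's decay rates, so both estimates are energies.
4. Record both, since comparison cannot identify the cause. Enter the CD gain as global only if they agree within error.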